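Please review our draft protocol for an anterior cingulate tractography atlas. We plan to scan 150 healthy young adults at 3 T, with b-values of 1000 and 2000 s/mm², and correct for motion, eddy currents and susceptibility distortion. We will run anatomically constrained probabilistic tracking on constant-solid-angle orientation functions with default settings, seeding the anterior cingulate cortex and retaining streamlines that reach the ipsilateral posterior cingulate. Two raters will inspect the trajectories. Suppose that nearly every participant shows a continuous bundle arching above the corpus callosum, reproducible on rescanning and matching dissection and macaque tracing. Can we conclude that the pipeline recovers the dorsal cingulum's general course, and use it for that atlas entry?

Your streamlines will trace paths of locally compatible water diffusion, so the question is whether anything other than the cingulum could produce the arch you describe.

The nearest candidate is the corpus callosum, which shares boundary voxels with it. Callosal fibres there run mainly left to right, however, whereas your bundle runs front to back above them and stays ipsilateral. Partial volume could blur its lower edge or divert some streamlines, but would not create that longitudinal course. Motion and distortion are corrected, and their residuals are unlikely to draw the same anatomically sensible arch in nearly 150 people.

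Your selection rule deserves thought, because keeping only streamlines that join two regions can make a false route look convincing, and a systematic tracking error would reproduce on rescanning. If reproducibility were your only evidence, that would matter. But you also stipulate agreement with dissection and macaque tracing, neither of which depends on diffusion modelling, and the human dissection covers the species difference. Default constant-solid-angle settings may miss weak crossings or sharp branches, but the dorsal cingulum is a large, coherent, gently curving bundle that makes modest demands on angular resolution.

Finally, a chain of short overlapping fibres gives the same continuous streamline as axons running the full distance, and the cingulum contains many fibres that join and leave along its length. That would undermine a claim about direct connection strength or exact cortical terminations. It does not affect the bundle's general course, which is the same in either case and is all you propose to describe.

Given those results, there is little risk that you would be mapping an artefact. You can conclude that the pipeline recovers the dorsal cingulum's general course and use it for that atlas entry as planned.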